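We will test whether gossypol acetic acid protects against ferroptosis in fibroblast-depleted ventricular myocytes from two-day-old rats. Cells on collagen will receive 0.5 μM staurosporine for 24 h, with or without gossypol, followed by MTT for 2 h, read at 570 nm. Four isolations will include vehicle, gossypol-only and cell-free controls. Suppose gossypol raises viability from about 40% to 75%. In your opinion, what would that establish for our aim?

Let's put the two wells side by side. One has staurosporine, the other has staurosporine plus gossypol, and we want their difference to represent ferroptosis prevented. That requires the first well to be dying by ferroptosis. Staurosporine, however, is a broad kinase inhibitor and a standard trigger of mitochondrial, caspase-dependent apoptosis, including in neonatal cardiomyocytes. Oxidative damage may accompany that death, but ferroptosis would have to account for at least 35 of the 60 lost percentage points to explain our rescue. That is unlikely, and none of our controls identifies the death pathway.

Now we ask whether the assay errors cancel. Cell-free wells reveal direct MTT reduction by gossypol, and gossypol-only wells reveal its effects on healthy cells, so clean results would make a large chemical artefact unlikely. But staurosporine-treated myocytes also differ in size, attachment and mitochondrial activity. Gossypol could preserve MTT reduction in injured cells without changing it in healthy ones, so that effect need not cancel. A rise from 40% to 75% may well reflect better survival, although a live-cell count would be needed to confirm its size.

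We would therefore have shown that gossypol lessens the staurosporine-induced loss of MTT signal, consistent with protection against a predominantly apoptotic injury. We would not have established protection against ferroptosis. For that, we should challenge these myocytes with RSL3 or erastin, titrated to give substantial death, and confirm rescue by ferrostatin-1 or liproxstatin-1 but not by a pan-caspase inhibitor. We can then test whether gossypol reduces both membrane rupture and lipid peroxidation, using dye exclusion and C11-BODIPY, for example. Staurosporine can remain as the apoptosis comparison, where we would expect ferrostatin-1 to do little.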